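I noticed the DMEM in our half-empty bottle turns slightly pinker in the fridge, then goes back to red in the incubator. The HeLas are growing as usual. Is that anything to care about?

No, that's normal. CO2 escapes from the medium into the air space of a half-empty bottle, so the pH rises and the phenol red turns pinker. In the incubator, CO2 dissolves back in and restores the pH and color. With your HeLas growing as usual, carry on using it.

Keep the cap tight and avoid leaving the bottle open in the hood. If you get through medium slowly, aliquoting into well-filled 50 mL tubes will reduce the shift. For sensitive cells or freshly thawed vials, you can equilibrate the medium in a vented flask in the incubator for about 30 minutes first.

I'd only replace the bottle if it turns cloudy or stays purple after equilibrating.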